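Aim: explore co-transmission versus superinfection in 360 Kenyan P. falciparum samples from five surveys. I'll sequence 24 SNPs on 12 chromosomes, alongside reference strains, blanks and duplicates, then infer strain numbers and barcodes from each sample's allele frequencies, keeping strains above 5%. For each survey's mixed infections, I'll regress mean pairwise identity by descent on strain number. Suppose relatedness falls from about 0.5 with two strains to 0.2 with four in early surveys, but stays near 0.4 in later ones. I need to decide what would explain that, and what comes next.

My first thought is whether the calculation could create the slope, since both variables come from the same barcodes. Four strains give six pairs instead of one, but averaging more pairs doesn't lower the expected relatedness. Reconstruction matters more, because close relatives can merge and strains at similar abundance can have their alleles swapped. With 24 SNPs, that will blur the values. To explain this contrast, though, it would have to produce a drop of 0.3 in early surveys and almost none in later ones using the same method, which seems unlikely.

Could the older material itself differ? Storage and thawing damage DNA, extraction can carry over haem or heparin, and tubes adsorb scarce template. All of these make PCR allele fractions noisier and could split two strains into an apparent four. But those false strains would still agree at every unmixed site, so they would tend to look related. Assuming common alleles, I'd roughly expect five or six mixed sites for two siblings, against fifteen or more for four mostly unrelated strains. Noise won't readily supply those extra alleles. Contamination could, but at above 5% across many samples it should show in the blanks, references or duplicates.

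The biology fits the numbers well. Two siblings from one mosquito share about 0.5. Two independent bites, each delivering a sibling pair, give two related pairs out of six, averaging about 0.17. Four strains averaging 0.4 require most pairs to be related.

I would therefore read the early complex infections as superinfection layered on co-transmission, and the later ones as mainly co-transmission, plausibly because infectious bites became rarer. Next I'd compare relatedness between hosts in each survey, which should stay well below 0.4 unless the whole population has become inbred, and check the timing against transmission and bed net records. Simulated mixtures run through the pipeline would calibrate the slopes. Single-cell sequencing, where intact cells are available, should then show separate families in early-type infections and one family in later ones.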